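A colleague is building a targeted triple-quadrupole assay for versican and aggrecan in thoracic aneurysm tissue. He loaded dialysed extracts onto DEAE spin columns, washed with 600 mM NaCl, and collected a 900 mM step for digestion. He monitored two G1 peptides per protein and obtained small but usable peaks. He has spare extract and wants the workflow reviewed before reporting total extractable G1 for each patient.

Move the G1 assay to unfractionated extract. Like a gradient, a high-salt step selects molecules carrying glycosaminoglycans. Cleaved G1 fragments such as versikine lack those chains and come off earlier. In aneurysmal aorta, expect this loss to outweigh enrichment, which is only roughly threefold for proteoglycans overall even with a gradient. A selective detector cannot recover what went into the wash.

Confirm the choice on a few donors as follows.

1. Dialyse each guanidine extract into buffer with 150 mM NaCl at pH 7.5, and hold back a portion.
2. Collect the flow-through, an early fraction at about 250–600 mM, and a late fraction at 650–900 mM. Check these cuts by absorbance at 280 nm and a dimethylmethylene blue assay.
3. Give all samples the same deglycosylation and trypsin treatment. Do not rely on GluC to improve coverage.
4. Add C-terminal G3 peptides to the assay and inject equal peptide amounts. With comparable response, late/extract approximates f/p, the recovered share of peptide-containing molecules divided by the recovered share of all protein. Retaining 9% of G1 and 15% of protein would give 0.6.
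5. Sum intensities in 50-residue bins where you have peptides, and plot log2(late/extract) against the domain map. Chain attachment regions will offer few peptides. Compare matched donors by repeated-measures ANOVA with Bonferroni correction.
6. Report total extractable G1 from the extract, and chain-bearing G1 and G3 separately from the late fraction. G3 tends to climb while G1 drops, so pooling them can hide both. G3 may belong to intact molecules or C-terminal fragments.
7. Immunoblot the fractions. Versikine in the extract and early fraction, with large versican, biglycan and decorin in the late fraction, shows that the columns worked.

The evidence is limited, particularly for the G3 gain, so let this pilot set expectations for each peptide. Repeat it for healthy controls or new buffers.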